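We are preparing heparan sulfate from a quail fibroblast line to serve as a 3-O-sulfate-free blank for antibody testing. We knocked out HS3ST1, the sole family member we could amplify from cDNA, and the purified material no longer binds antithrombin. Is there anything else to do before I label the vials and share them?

Label them "HS3ST1 knockout, no detectable antithrombin binding" for now. Antithrombin detects only certain motifs, and missing transcripts do not prove missing products, so most of the 3-O-sulfate could still be there. How much persists in quail cells is uncertain. Digest parental and knockout material with heparin lyases I and II, and run LC-MS/MS with carbon-13 standards for several 3-O-sulfated motifs. Include tetrasaccharides, where many such sites survive. Each amount is the native-to-standard area ratio times the standard added. Certify as undetectable only those structures you measured and could not find.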